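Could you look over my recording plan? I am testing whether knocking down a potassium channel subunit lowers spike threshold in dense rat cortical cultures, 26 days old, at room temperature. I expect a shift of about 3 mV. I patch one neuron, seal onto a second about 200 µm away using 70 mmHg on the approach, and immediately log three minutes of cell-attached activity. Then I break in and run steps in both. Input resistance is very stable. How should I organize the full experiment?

The most important change is to put 10 minutes between your last seal and your first data, including the cell-attached log. Pipette outflow and contact mechanically evoke a calcium wave, and responding neighbors can have thresholds a couple of millivolts lower for minutes afterward. That rivals your expected effect. Input resistance does not track this change, and using bath solution in the pipette does not avoid it.

1. Let the first neuron recover from its own seal, then measure its threshold and firing-versus-current curve.
2. Advance the second pipette with just enough pressure to keep it clean.
3. Watch the first neuron's voltage. At 200 µm, a slow depolarization beginning about four seconds later marks a likely responder, even without spikes.
4. Release pressure, seal and time the wait, keeping it identical for knockdown and control. Any new attempt resets it.
5. Record spontaneous activity, then the steps.

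The recovery time is approximate, and extending it to the sealed cell is precautionary. In pilot pairs, repeat the steps at 2, 5 and 10 minutes, comparing responders with their own baselines. Never shorten the wait below 5 minutes.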